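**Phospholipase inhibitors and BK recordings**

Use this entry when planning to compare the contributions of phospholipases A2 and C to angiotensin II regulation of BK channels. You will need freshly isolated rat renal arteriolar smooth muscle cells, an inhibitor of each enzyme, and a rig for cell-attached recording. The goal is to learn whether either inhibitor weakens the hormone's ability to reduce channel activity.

1. Set up untreated and inhibitor-treated cells identically, so their responses are comparable: room temperature, saline with 1.8 mM calcium, about 145 mM pipette KCl, and 0 mV pipette potential.
2. Measure baseline NPo (channels times open probability), then apply 1 µM ionomycin and measure again. Never omit this, because angiotensin II alone leaves activity flat, giving the inhibitors no visible response to block.
3. Add 100 nM angiotensin II, keeping ionomycin present to hold calcium high. Without inhibitors, expect activity to fall about 90%.
4. Substitute vehicle for hormone in some cells, since activity may fade with time.
5. Compare 1 − NPo(hormone plus ionomycin)/NPo(ionomycin) across groups, so each cell is judged against its own plateau.

Why does ionomycin make this difference? Probably inhibition is otherwise concealed by scarce openings and the hormone's opposing calcium rise. Alternatively, calcium above the hormone's own peak might create or amplify it. The procedure is the same under either explanation, so run every group on the plateau and compare their inhibition at high calcium.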